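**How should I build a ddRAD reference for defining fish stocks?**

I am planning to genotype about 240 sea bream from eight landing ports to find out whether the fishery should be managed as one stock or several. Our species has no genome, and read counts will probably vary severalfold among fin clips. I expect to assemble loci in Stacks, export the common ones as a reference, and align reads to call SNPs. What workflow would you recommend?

The step to watch is merging loci across fish. Stacks normally does this with cstacks, which in some plant GBS datasets misses a large share of the common tags, even most of them, while appearing to run normally. That doesn't show it happens in fish ddRAD, but it is good reason to default to another route and compare.

1. Demultiplex and clean the reads, trim them to equal length, and run ustacks separately for each fish.

2. Extract every locus consensus and give it a header identifying the fish and locus. Add placeholder quality scores and concatenate everything into one FASTQ file.

3. Run ustacks on this file with -m 1. Each record already represents an assembled locus, so a single copy must be allowed to form a stack. For variable material, -M 2 -N 4 is a usable starting point that may need tuning.

4. Use the headers to count the different fish in each merged locus. Keep tags present in at least 50% or 70% of them. Each cutoff can yield SNPs the other misses, so you can also build both references and pool the calls, counting shared SNPs once.

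5. Run blastn with the retained tags as both query and database. From each group that is 98% identical or more, keep just one. Don't skip this, because near-identical reference tags hide SNPs, probably by drawing the reads from two alleles onto separate entries.

6. Align the original reads to this reduced reference and call variants.

Before processing everything, pick a subset that includes your most heavily sequenced and most divergent fish. Take it through step 4, and also through cstacks, using equivalent mismatch limits and the same presence cutoff. Compare the shared tag totals and their overlap.

If the totals are close, use whichever merger is convenient and still collapse the tags. If ustacks finds nearly all the cstacks tags plus many others, remove extras that look repetitive or excessively heterozygous, and define your stocks with the ustacks reference.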